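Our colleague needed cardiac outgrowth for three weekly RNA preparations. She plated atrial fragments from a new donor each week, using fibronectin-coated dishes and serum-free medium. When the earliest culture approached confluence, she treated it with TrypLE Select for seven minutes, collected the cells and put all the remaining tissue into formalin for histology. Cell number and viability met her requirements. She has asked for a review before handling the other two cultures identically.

Her procedure is suitable, and she can repeat it unchanged.

The combination of fibronectin, TrypLE and serum-free medium deserves a second look when explants must produce another crop in the same dish. The enzyme can leave that surface poorly adhesive, probably by removing its coating, so newly emerging cells bunch together or return to the tissue. The evidence for this is limited, but it is a reason to reapply fibronectin between collections.

Here, however, the tissue goes into formalin as soon as the cells have been collected. Her three preparations are three first harvests, each grown on a coating that has never met the enzyme. Nothing has to attach to the used dish afterward, so recoating it would only consume reagent and time.

For each remaining culture, she should proceed in the ordinary way.

1. Confirm under the microscope that the outgrowth is well spread and close to confluence, aiming for a similar density across donors.
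2. Draw off the medium and rinse with saline containing neither calcium nor magnesium.
3. Apply 1× TrypLE Select at 37°C until the cells detach, up to about seven or eight minutes.
4. Dilute the enzyme and collect the suspension, taking care to leave the tissue pieces behind.
5. Count viable cells, then pellet and lyse them promptly for RNA, keeping the handling time consistent.
6. Fix the fragments for histology and discard the dish.

If she recorded the starting tissue weights, she can express each yield as viable cells per milligram. Should a later week's culture yield less, she should consider the usual explanations, such as donor variation, the condition of the specimen or how well the fragments attached at plating. An earlier digestion in a different dish cannot have affected it. No additional step or pilot is needed before she continues.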